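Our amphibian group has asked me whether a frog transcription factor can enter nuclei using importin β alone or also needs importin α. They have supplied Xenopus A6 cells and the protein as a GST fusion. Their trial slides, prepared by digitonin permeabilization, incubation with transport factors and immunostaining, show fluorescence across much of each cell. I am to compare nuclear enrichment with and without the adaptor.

I need to deal with the fluorescence outside the nucleus first. Fusion protein caught on residual cytoplasm can withstand rinsing in plain buffer. It could hide modest enrichment by importin β alone and make me wrongly call the adaptor essential.

Both reactions will get 0.01% Triton X-100, a dose that can reduce this binding while nuclei continue importing. I'll use 2 µM Ran, an energy-regenerating system and 1 µM each of fusion, NTF2 and importin β1, with or without importin α. They will run for 60 minutes at room temperature before washing and fixation.

I can't assume that slim evidence from human cells carries over to frog cells. I'll compare Triton, 10 mg/mL BSA and plain buffer at fixed exposure. Afterwards, nuclei must exclude a cargo-sized dextran and an antibody recognizing a frog intranuclear protein, applied without staining detergent. A 0.25% Triton sample will confirm that the antibody works. Only actual leakage would make me lower the dose or fall back on BSA. Then I'll score at least 30 cells per condition, including receptor-free and energy-free controls.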